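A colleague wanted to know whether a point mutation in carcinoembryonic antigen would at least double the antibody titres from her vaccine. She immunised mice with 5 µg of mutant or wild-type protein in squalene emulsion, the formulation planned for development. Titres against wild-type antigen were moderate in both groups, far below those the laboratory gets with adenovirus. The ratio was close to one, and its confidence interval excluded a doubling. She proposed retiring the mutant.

Her proposal is sound. A tie is suspect when it comes from a potent adenoviral vector, where each transduced cell may make enough antigen to conceal a design's advantage even after dilution. The remedy then is to compare the candidates in a weaker format. She used adjuvanted protein from the start, so no vector was producing surplus antigen, and the moderate titres left room for improvement. Her interval rules out the antibody gain she wanted in the formulation she will use. She can retire the mutant without adding another platform.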